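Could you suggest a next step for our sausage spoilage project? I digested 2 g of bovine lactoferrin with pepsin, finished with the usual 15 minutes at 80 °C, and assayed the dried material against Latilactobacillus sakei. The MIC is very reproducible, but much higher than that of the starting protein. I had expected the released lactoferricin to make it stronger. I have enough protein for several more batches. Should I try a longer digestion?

Your 15 minutes at 80 °C stands out. Lactoferricin survives that treatment, but your mixture's activity may come from other components that do not. The cost can be roughly twentyfold, though evidence is sparse, so measure it before changing digestion time.

Halve your next batch. Stop one portion by slowly adding 1 M NaOH to a steady pH of 8.0, and heat the other. Equalise pH and salt, then compare MICs. If heating raises the MIC at least fourfold across separate batches, drop that step. The intact protein may still be as good or better.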